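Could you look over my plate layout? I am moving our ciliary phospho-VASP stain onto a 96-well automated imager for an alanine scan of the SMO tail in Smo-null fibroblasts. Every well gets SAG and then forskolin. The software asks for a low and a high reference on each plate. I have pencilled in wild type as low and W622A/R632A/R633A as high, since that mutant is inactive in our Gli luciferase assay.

Your two references could end up almost identical. The triple mutant can suppress ciliary phospho-VASP even though it cannot drive transcription, which would leave you with hardly any assay window. Make Smo-null wells the high reference. Add A635S, designed to make the pseudosubstrate phosphorylatable, as the mutant with impaired suppression, allowing that it may read below null. Then give every scan mutant two independent scores, one from imaging and one from luciferase. Not every lab sees the same pattern, so run a pilot plate of these four lines before fixing the layout.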